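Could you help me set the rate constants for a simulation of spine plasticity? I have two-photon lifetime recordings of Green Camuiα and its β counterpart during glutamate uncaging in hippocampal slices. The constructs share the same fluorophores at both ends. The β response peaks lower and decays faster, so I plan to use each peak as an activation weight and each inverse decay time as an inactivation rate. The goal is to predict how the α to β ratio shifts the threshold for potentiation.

Verify assembly before fixing those parameters. Lysate evidence suggests that this tagging design preserves α holoenzymes but disrupts β. Because neighbouring subunits sustain activity by phosphorylating each other, your predicted threshold shift could reflect tagging.

Run each sensor's lysate on Superose 6 with fluorescence detection, alongside its singly tagged isoform. Extra late peaks without cleavage indicate incomplete assembly. In that case, alter linkers or add untagged subunits, repeat sizing and imaging, and calibrate amplitudes. The neuronal effect remains inferred, so meanwhile label your parameters as sensor properties and also simulate equal rates.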